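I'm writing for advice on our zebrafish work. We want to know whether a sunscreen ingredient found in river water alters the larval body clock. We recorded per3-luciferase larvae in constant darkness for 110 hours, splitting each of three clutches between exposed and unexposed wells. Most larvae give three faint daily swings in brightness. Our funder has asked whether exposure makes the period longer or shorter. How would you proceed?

The standard route is to accept the period your software returns and test it. Its weakness is that faint, brief rhythms can support both "longer" and "shorter", each significantly, depending on which feature the software follows. I would proceed as follows.

First, give every trace the same cleanup. Drop spikes and the opening 12 hours, subtract a centered 24-hour running mean, apply three-hour smoothing, and analyze hours 24 to 96.

Second, and most important, run five parallel analyses. One uses the period of a damped cosine fit. The others use the mean gap between successive peaks, troughs, ascending mean-crossings and descending mean-crossings. In each, permute exposure labels within clutches 10,000 times, then multiply the p-value by five.

Third, send the funder all five differences. Answer "longer" or "shorter", with a range, when they point the same way. If significant results point both ways, say that the effect is unresolved, and do not settle it by majority vote.

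I can't say how often larvae produce such conflicts. A second reporter line would help check your answer.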